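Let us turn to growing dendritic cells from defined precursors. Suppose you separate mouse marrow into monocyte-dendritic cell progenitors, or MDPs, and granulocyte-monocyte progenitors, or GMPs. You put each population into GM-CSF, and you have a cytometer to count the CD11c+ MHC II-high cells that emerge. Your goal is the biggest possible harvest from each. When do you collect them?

Most people collect everything at one week, perhaps giving sluggish wells another two days, and so they miss most of what GMPs can make. Each progenitor keeps its own schedule. Dendritic cells from MDPs crest by about day 7, while those from GMPs crest only once a fortnight has gone by, and are mainly CD32b-positive. So take the MDP wells at one week, but feed the GMP wells for three and aim for days 16–21. Only one laboratory underpins those dates, so confirm them by counting dendritic cells in replicate wells through day 21.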